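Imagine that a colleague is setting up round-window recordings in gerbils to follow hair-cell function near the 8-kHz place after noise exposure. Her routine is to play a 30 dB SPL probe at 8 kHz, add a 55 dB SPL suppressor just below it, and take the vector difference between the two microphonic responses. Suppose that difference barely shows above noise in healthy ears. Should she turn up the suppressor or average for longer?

Placing the suppressor beside the probe is the usual choice, but in chinchillas it leaves only a small residual, possibly because local currents cancel. Her gerbil recordings risk the same loss, so the weak reading need not mean weak hair cells.

Of her two options, averaging is safer, since a louder suppressor may blur localization. First, though, she should try different spacing. With a 4-kHz probe in chinchillas, a suppressor at 2.1 times the probe frequency gives about 10 dB more signal. Gerbils may gain a different amount.

She should provisionally treat the residual as coming from the suppressor's place, as it does in chinchillas. That means putting the suppressor at 8 kHz and lowering the probe to about 3.81 kHz, with levels unchanged.

A few minutes with both spacings at several neighboring frequencies, in two or three healthy ears, will guide the choice. Residuals should exceed noise, taken as half the difference between repeats, by more than 6 dB. She should use whichever spacing reliably passes, prefer 2.1 if both do, and improve the electrode or averaging if neither does.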